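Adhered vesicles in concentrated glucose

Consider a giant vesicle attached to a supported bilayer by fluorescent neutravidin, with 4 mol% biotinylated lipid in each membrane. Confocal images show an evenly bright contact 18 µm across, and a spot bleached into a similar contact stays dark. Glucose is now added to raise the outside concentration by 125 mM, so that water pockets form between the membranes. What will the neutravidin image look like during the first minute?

The image maps where bonds sit, and each pocket stretches nearby bonds, driving them toward close contact far harder than thermal motion does. Photobleaching tests only thermal motion, so it cannot justify predicting a uniformly bright patch of bonds broken in place. Draw dark, linker-free holes in a fairly even background. Crowding makes these holes small and peripheral, but the bonds still slide aside intact. Evidence for bond conservation is limited, so match holes to domes in a lipid channel and check that total background-subtracted linker intensity stays constant.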